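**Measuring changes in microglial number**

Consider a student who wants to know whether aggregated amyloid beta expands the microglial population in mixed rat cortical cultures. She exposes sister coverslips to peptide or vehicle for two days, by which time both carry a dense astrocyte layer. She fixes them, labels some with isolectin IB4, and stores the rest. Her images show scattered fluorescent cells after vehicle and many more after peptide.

To report proliferation here would be to confuse visibility with abundance. In mixed cultures, IB4 strongly labels round, activated microglia, but ramified cells may barely exceed the astrocyte background. If two thirds of the control microglia are ramified, the count could be as low as a third of the truth. A treatment that merely rounds them could then appear to triple the population. A lower threshold does not help, because it also captures background.

The stored coverslips should be labeled for Iba1 or CD11b, which reveal both shapes, together with IB4 and a nuclear dye. At least ten random fields per culture are chosen independently of the lectin signal. Every nucleus in an antibody-positive body contributes to total density. The round fraction is the number of round, IB4-bright, antibody-positive cells divided by the total count. A rising fraction at constant density indicates a change of form without net growth.

The lectin's shortfall has been described only qualitatively. Its local size can be found by scoring vehicle coverslips with the antibody channel first hidden and then displayed.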